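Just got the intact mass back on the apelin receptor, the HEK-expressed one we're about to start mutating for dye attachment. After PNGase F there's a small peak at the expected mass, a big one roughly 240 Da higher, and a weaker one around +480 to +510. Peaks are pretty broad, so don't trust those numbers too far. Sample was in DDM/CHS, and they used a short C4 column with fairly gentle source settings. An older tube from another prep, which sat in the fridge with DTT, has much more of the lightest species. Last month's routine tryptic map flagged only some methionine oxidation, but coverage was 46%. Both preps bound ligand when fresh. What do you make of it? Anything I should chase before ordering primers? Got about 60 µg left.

Your receptor is most likely palmitoylated. Each palmitate adds 238 Da, so the main peak fits one and the weaker peak two (+477), or palmitate plus stearate (+505). DTT slowly cleaves thioesters, which would explain the lighter old sample, although it is a different prep. Check this before ordering primers that remove cysteines just after helix 7 or in the tail, because losing the anchor could cost stability in detergent even if fresh binding and membrane stability look normal.

The upper peak is less certain, since a CHS (+487) or DDM (+511) adduct could survive a gentle source. Neither explains +240, and oxidation is more likely just broadening the peaks. The tryptic map excludes little, as acylated peptides are easily lost, stripped during reduction or left out of the search.

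First, ask for a new search of those data with variable palmitoylation, and see whether the tail cysteines were covered at all. Then split about 15 µg of deglycosylated receptor, treating half with 0.5 M hydroxylamine at pH 7 for an hour at room temperature and half with NaCl. Repeat the intact mass at gentle and harsher source settings. Thioesters should disappear with hydroxylamine, while adducts should fall away with more energy. If +240 survives both, check for residual glycan or phosphorylation.

If acylation is confirmed, spend about 20 µg locating it with trypsin and chymotrypsin digests near pH 7, using brief TCEP reduction, N-ethylmaleimide blocking and a C4 or C8 column run to high organic. Freeze the rest without DTT. If mapping fails, single cysteine mutants can identify the sites by mass.

Meanwhile, design the construct with those cysteines retained and the dye site well away from them. Acylated cysteines won't take maleimide, but unoccupied sites will, so measure background without your introduced cysteine. If it is too high, remove only the poorly occupied site or use click labelling at an unnatural amino acid.

Your receptor may tolerate losing a site, so purify every functional candidate at small scale alongside wild type and compare the binding retained after a night in your final detergent. Don't shortlist by membrane melting temperature, because the order can reverse after purification.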